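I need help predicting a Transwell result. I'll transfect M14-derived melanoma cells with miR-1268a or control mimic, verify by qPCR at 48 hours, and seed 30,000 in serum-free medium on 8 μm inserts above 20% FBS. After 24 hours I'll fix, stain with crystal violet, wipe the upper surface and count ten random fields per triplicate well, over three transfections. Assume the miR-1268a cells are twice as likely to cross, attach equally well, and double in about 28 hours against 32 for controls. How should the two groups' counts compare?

With equal seeding and attachment, I start from twice as many miR-1268a cells reaching the underside. Division could inflate that, so I compare growth over 24 hours: 2^(24/28) is about 1.81 and 2^(24/32) is about 1.68. Their ratio is only 1.08, and serum-free conditions above the membrane probably shrink that advantage. Growth can therefore add up to roughly 8%, far short of another doubling.

Next I consider the handling. Transfection reagent and serum withdrawal can stress cells, but both groups receive them, and the mimic's effect should persist through the 48–72 hour window. The serum gradient fades equally in both. Fixation and crystal violet should reveal both populations, and counting cells avoids any difference in dye uptake. Stained pore rims or cells missed by the swab could add background, but it would have to approach the control count to pull twofold down to 1.5-fold. That seems unlikely when spread, nucleated cells are counted on a properly wiped membrane.

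I also wonder about saturation. On a typical 0.33 cm² insert, 30,000 cells amount to about 900 per mm². If only a minority cross, as I would expect in 24 hours, they should remain countable without exhausting the upper supply.

I expect about twice as many cells per field with miR-1268a, roughly 2.0–2.2 times the control count. If controls average 100, I would predict about 200–215, with the difference overwhelmingly reflecting migration.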